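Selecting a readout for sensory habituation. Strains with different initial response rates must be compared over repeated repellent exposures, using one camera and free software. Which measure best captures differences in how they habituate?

Use response probability at each exposure, expressed relative to each strain's initial response. Fit an exponential decay to a plateau, which separates how fast a strain habituates from how far. If you need one number, take the mean of the last three responses divided by the first. Show the raw curves too, since normalizing is noisy for weak responders.

Assuming these are worms, I'd score reversals within four seconds of delivery, starting with 20 exposures 30 seconds apart. Test at least 30 animals per strain over three days, with buffer controls and matched time off food. Score the videos blind in BORIS, or use Tierpsy Tracker if delivery doesn't obscure the animals. Both are free. Analyze the yes/no responses by mixed logistic regression in R, with animal and day as random effects, and test the interaction between strain and exposure number.

If starting rates differ greatly, repeat with concentrations adjusted so that every strain begins near 80%. Normalizing cannot remove a ceiling effect, and stimuli that feel weaker generally habituate faster. If any strain is an RGS mutant, first test separate groups alongside wild type from 10 to at least 60 minutes off food and choose a stable window, since quinine avoidance in some of these mutants climbs with the wait and could mask habituation.

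Reversal distance or duration is the better readout when animals keep responding but back up less. Measure these among responders only, because size and probability can habituate independently.

Finish each series with a different stimulus, such as head touch, to exclude motor fatigue, then retest the repellent after 10 to 20 minutes to check recovery.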